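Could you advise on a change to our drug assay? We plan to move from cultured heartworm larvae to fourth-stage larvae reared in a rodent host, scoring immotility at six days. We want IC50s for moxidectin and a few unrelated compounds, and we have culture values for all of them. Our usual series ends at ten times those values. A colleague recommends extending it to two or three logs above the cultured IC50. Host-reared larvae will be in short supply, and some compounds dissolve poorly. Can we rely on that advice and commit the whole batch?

Take the extended range as your opening design, but try it on a few larvae before committing the batch. It is a reasonable bet, although a given curve could lie lower down or beyond the solubility limit.

Keeping your usual range risks getting no IC50 at all. For moxidectin, the midpoint moves from about 0.3 µM in cultured larvae to tens of micromolar in mouse-reared ones, far above your top dose. Your other compounds need not shift by the same amount, so each needs its own comparison. I would proceed in this order.

1. Find the highest concentration of each compound that stays dissolved in assay medium at incubation temperature. Use the same solvent level in all wells.

2. Obtain a few cultured and host-reared larvae of the same age. Vigorous movement in the cultured ones does not make them a substitute, as they can stay active for weeks while developing poorly.

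3. Run both sources together for six days with vehicle, the cultured IC50, and 10, 100 and about 300 times that value. Leave out precipitating doses.

4. Centre each full series where host-reared immotility passes 50%. If that is far above the culture value, put most doses at the high end. For moxidectin, I would begin with 0.3, 3, 10, 30, 60 and 100 µM plus vehicle. That barely covers the midpoint, so add 200–300 µM provided it dissolves.

5. Where immotility stays below half, report the IC50 as greater than the highest usable concentration.

Keep weakly paralysing compounds under consideration. Moxidectin itself removes most larvae from mice when given just after infection, while they are younger, and you should not presume that the new assay will forecast efficacy better than the old one.

Schedule a small harvest for the pilot now, and reserve the main batch for the ranges it supports.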